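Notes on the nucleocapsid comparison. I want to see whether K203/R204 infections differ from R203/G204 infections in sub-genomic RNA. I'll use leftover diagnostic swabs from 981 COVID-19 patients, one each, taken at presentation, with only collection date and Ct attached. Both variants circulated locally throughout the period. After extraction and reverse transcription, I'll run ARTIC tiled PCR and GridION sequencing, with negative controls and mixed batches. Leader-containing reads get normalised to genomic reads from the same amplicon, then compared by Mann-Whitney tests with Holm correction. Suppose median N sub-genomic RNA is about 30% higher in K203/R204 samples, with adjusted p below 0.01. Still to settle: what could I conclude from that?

The comparison rests on a ratio, so the question is what could shift that ratio in one variant's samples alone. Swab yield largely cancels within each sample. Leader-containing and genomic products differ in length and forward primer, so they amplify unequally, but that bias should be shared. The substitutions lie roughly 600 bases downstream of the canonical N leader junction, outside the amplicon used to count it, and mixed batches spread run effects across both groups.

Time since symptom onset is unrecorded, and sub-genomic RNA may change during infection. To create the result, however, timing would have to differ systematically between variants. If the ratio changed by an illustrative 10% per day, one group would need to present nearly three days earlier on average. Both were sampled at presentation, in the same locality and period, by people unaware of the genotype. Individual variation in timing therefore mainly adds scatter. Shifting variant proportions or testing practices could introduce some imbalance, but a gap that large is unlikely. Adjusting for collection date and Ct is a useful check, although Ct is only a loose proxy for stage.

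One sequence effect also deserves thought. The GGG-to-AAC change behind K203/R204 creates a transcription-regulatory-like motif within N, which can yield an additional, shorter sub-genomic RNA. Its leader junction maps far from the canonical one, so assigning reads by junction position keeps it from inflating the N count.

The supported conclusion is that K203/R204 infections show about 30% more N sub-genomic RNA relative to genomic reads in presentation swabs, most likely reflecting a real difference between the lineages. Missing onset dates are a limitation to state, but do not overturn it. Attributing the difference to these substitutions rather than linked mutations would require otherwise identical viral backgrounds, and the result does not itself show more protein, transmissibility or severity.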